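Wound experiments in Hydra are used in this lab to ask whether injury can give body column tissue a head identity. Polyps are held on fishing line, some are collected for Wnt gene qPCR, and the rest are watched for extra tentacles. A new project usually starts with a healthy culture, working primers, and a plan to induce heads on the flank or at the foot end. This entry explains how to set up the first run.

1. **Use Basel, or alternatively 105.** This choice matters most, because the convenient AEP stock may yield no ectopic heads at all.
2. **Amputate head and foot just before impaling.** Existing organizers inhibit new heads.
3. **For flank heads, leave the line across the midcolumn for 12 hours.** A brief puncture is less effective.
4. **For aboral heads, thread lengthwise for 12 hours, then discard the oral half.** Left attached, the regenerating oral end suppresses the opposite wound, even in responsive strains.
5. **Score ectopic tentacles per polyp four days after injury.** Expression cannot substitute for this count, since all three strains induce Wnt genes.
6. **Carry controls.** Trimmed, transversely impaled Basel should respond, and impaled intact animals should not. Immediate withdrawal isolates the contribution of duration. When Basel works and your stock shows only Wnt induction, suspect its background first.
7. **Pilot each stock before fixing numbers.** The strain difference has limited support, and AEP failure with lengthwise wounds is inferred from transverse ones. Check it beside Basel.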